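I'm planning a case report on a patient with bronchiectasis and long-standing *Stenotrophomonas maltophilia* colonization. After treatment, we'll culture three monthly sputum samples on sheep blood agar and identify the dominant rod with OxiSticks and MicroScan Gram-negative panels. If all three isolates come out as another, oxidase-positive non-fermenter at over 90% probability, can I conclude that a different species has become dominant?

Those results would not be enough, because persisting *S. maltophilia* could produce them. The biotype code includes oxidase, and entering a positive can by itself move this organism to another species. Wrong names can carry high scores, and three samples tested alike may repeat one mistake. Some *S. maltophilia* isolates give a positive OxiSticks reading followed by a negative with Bactident. A product difference is the likely explanation, although lot, culture condition or reading technique could contribute.

For each isolate, recode the unchanged well reactions as oxidase negative and see whether LabPro switches to *S. maltophilia*. A switch makes oxidase the deciding test, but proves neither name. Resolve it by testing one fresh subculture with OxiSticks and Bactident in parallel, blinded, correctly timed and with controls.

A double negative justifies the oxidase-negative biotype, for which at least 85% is high probability. A split or a double positive calls for identification by another route, such as MALDI-TOF. Put both readings in the manuscript, and claim a change of species only if the new name survives these checks.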